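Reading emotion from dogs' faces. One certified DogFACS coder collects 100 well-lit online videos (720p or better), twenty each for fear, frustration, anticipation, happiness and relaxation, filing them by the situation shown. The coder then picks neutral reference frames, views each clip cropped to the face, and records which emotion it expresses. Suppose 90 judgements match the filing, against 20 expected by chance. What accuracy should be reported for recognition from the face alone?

Let's trace what the coder knows at the moment of judgement. A recognition test normally uses clips that are new to the observer, so the face is the only route to the answer. Here the same person found each video, watched the situation, filed it under an emotion and went back through it for a neutral frame. Cropping removes the surroundings from the screen, but the dog's coat, the lighting and the camera movement still identify a clip the coder has already labelled.

How much could that matter? Suppose, just for illustration, that faces alone support 40% accuracy. Remembering the category for 85 clips and judging the other 15 from the face would give us about 91 matches. That much recall is quite plausible for a hundred distinctive, personally selected videos. Even without conscious recall, an ambiguous lip lick or ear movement can be read to fit. The chance figure of 20 assumes no access to the labels, so beating it doesn't separate these explanations.

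We might hope certification protects us. But DogFACS, adapted from the human system, trains people to describe facial movements consistently. It supplies no validated key from those movements to five emotions, and the step being scored here is the coder's own interpretation. Good lighting and resolution don't constrain that step either.

So we have no face-alone accuracy to report from this design. We can describe the 90% only as one coder's agreement with their own earlier filing, and it probably overstates recognition substantially. To get the real figure, we should give shuffled, silent, cropped clips with uninformative filenames to observers who have never seen the originals, with neutral frames also chosen without knowledge of the category. Their agreement with the situation-based labels is the number to compare with 20%.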